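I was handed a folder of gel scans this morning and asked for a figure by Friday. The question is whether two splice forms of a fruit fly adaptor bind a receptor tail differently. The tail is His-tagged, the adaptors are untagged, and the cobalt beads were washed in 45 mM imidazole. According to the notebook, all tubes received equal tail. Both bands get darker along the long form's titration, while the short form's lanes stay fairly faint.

The tail band darkens even though its input never changed. The long form may be helping it survive the imidazole, so taking adaptor over tail would shrink the very difference I'm after.

I need tail-only lanes and independent repeats to check that trend, plus adaptor-only lanes at each dose. I'll subtract that adaptor background, then divide corrected short form by corrected long form, dose for dose. Tail recovery gets a separate graph. Unless it proves indistinguishable from tail alone, I won't normalize to it.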